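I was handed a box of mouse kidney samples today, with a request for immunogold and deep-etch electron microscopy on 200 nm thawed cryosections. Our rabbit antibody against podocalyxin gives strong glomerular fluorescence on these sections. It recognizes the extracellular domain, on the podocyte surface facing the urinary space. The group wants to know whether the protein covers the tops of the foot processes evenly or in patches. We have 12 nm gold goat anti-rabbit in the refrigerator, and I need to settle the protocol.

A gold particle marks a primary antibody only if the conjugate can physically reach it. That becomes a problem inside dense matrix, such as the glomerular basement membrane, where a protein can stain well by fluorescence and attract hardly any gold, probably because the mesh hinders the bulky conjugate. For such a target I would plan on the primary, an unconjugated goat anti-rabbit bridge, and gold anti-goat.

My epitope, however, faces the urinary space. The basement membrane is nearby, but the gold does not have to enter it. A bridge would cost another incubation and add up to roughly 10–15 nm between epitope and particle, with no access problem to solve. I will use the ordinary two layers, working at room temperature except for the overnight steps.

1. I will refix the mounted sections for 20 minutes in 4% paraformaldehyde, wash them, and quench with 50 mM glycine in PBS.
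2. I will block them in 2% BSA/PBS overnight at 4°C.
3. The rabbit primary goes on in the same buffer for a second night at 4°C. One section gets buffer alone.
4. After three 20-minute PBS washes, I will apply our gold anti-rabbit at about 1:15 in blocking buffer for two hours.
5. I will give three 10-minute PBS washes, fix in 2% glutaraldehyde, and continue to deep-etch preparation.

Before interpreting patches, I will check that the no-primary section is nearly clean and that the labeled sections carry enough particles to show a pattern across several glomeruli. If labeling is weak, I will look first at the antibody dilutions and the age of the conjugate.

Success here will apply to this exposed surface. If the group later asks for agrin within the basement membrane, I will need to plan that labeling separately.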